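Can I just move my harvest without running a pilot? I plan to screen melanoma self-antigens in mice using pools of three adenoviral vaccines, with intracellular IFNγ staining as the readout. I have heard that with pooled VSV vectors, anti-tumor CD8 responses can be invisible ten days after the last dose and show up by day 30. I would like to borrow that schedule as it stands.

**Best answer:** Check the timing in your system first. The delayed rise is established for one antigen, Lcn2, delivered by VSV-IFNβ to C57BL/6 mice and read against liver tumor cells, so it may not carry over.

Give one candidate alone at its pooled dose, beside a matched irrelevant vector. Measure peptide and tumor-cell responses 10 and 30 days after the last dose. If its tumor-cell response clearly beats the control on day 10, that candidate can be read early. Otherwise, decide around day 30, and retest negatives singly at full dose before discarding them.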